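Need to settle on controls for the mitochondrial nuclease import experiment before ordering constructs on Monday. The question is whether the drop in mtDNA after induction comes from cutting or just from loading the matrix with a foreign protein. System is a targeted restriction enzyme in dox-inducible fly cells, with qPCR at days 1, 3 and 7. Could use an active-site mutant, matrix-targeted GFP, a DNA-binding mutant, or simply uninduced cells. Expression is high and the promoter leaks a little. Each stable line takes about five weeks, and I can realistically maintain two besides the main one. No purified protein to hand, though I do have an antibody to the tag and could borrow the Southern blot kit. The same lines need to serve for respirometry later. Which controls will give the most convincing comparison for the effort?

I'd make the active-site mutant and matrix-targeted GFP, with the same presequence, tag and promoter as your main line.

The active-site mutant is the key comparison because it matches import, folding and protein load while removing cutting. Choose a published, well-characterised substitution, since you can't readily test it in vitro. It may still bind mtDNA and impede replication, which is why GFP earns the second slot: it gives you load without binding, and a useful baseline for respirometry. A DNA-binding mutant would be hard to validate without purified protein.

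If only the active enzyme depletes mtDNA, cutting is responsible. If all three do so equally, it's load or dox, and if both enzymes do but GFP doesn't, suspect binding, misfolding or residual cutting.

Run every line with and without dox, and include dox-treated parental cells, since dox itself can affect mitochondrial translation and respiration. Uninduced cells alone won't do with a leaky promoter. Use your tag antibody to match expression, and confirm import by protease protection.

Do borrow the Southern kit, and sample at about 6 and 24 hours, because cut mtDNA disappears quickly. Add a qPCR amplicon spanning the cut site alongside a distant one, normalised to nuclear DNA. Finally, use tetracycline-free serum and freeze early stocks, as leaky cutting can select for mtDNA that has lost the site.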